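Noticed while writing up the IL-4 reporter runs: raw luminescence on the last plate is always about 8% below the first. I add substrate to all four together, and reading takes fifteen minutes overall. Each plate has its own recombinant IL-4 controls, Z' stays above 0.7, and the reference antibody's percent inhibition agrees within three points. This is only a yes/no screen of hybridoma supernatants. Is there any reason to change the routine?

No, keep the routine. An 8% drop over fifteen minutes is consistent with the normal decay of a glow luciferase signal. It affects samples and controls on each plate together, so normalizing to that plate's controls cancels it. Your Z' and the agreement in reference inhibition show that this is working, and the roughly 2% drift within a plate is too small to matter for a yes/no screen.

Keep calling hits on percent inhibition per plate, and take any borderline supernatants into your usual confirmation run. Staggering substrate addition would only be worth the bother if you moved to much larger batches and saw the later plates' Z' or reference values slip.

For the write-up, you could say: "Raw luminescence declined by approximately 8% from the first to the last plate over the 15-minute read. Data were normalized to controls on each plate; Z' exceeded 0.7 throughout, and reference antibody inhibition agreed within three percentage points."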